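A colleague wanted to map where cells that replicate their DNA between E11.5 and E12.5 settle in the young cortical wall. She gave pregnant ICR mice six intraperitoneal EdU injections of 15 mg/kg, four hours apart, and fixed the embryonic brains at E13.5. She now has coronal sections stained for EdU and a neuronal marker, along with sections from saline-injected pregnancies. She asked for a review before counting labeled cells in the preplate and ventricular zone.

Review: The schedule suits this experiment, and she can start counting.

Frequent EdU dosing becomes a problem when the litter has to be delivered and raised. In ICR mice, this dose every four hours from E11.5 can be expected to lose nearly all pups to stillbirth or abandonment. A project needing adults would therefore use four injections six hours apart and confirm survival before assessing coverage.

Her brains were fixed at E13.5, however, so none of her data depend on delivery or nursing. Close spacing is the usual way to reduce the chance that a progenitor completes S phase between pulses. Repeating the work with wider gaps would use more animals to protect against a loss that cannot affect her samples.

She should count EdU-positive cells as a fraction of all cells in each zone, at matched rostrocaudal levels, and summarize by litter. Dividing cells pass on label, so the map includes descendants of the cells that took it up. EdU can still harm embryonic tissue, which she can check by comparing wall thickness and pyknotic nuclei with the saline controls.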